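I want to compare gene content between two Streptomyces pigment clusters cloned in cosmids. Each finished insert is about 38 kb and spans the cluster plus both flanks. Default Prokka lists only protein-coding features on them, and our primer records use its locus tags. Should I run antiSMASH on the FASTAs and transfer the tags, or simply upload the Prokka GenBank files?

Best answer: The usual worry is a cluster cut short by the end of the sequence, but you have both flanks.

That leaves your reliance on a previously screened list, since a blanket rule can silently remove real but atypical entries. Mass spectrometry software does so when its intensity threshold deletes a compound's weaker ions.

Prokka's rule discards coding sequences overlapping predicted RNAs, even doubtful tRNAs on the opposite strand, creating false absences that antiSMASH avoids when given unannotated DNA. However, the rule needs an RNA prediction to act on. Your inserts have none, so it cannot have removed anything. Upload the GenBank files, keep your tags, and compare the clusters by protein similarity and gene order.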